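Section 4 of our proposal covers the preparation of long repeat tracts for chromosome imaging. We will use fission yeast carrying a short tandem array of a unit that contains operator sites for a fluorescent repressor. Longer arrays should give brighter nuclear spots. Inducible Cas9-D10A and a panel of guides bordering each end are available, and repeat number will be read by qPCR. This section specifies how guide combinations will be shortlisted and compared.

Eligibility. No guide will be excluded for negligible activity alone, since a nearly inert nick can sharply increase the effect of a strong nick across the array. Conversely, two highly active guides will not be presumed best, because together they can disappoint or fail completely.

Shortlist. Activity will be classified from single-guide expansion in the final imaging strain, as position can alter it. One strong guide will be matched with a moderate opposing guide, at roughly a third to half its rate, and separately with a weak one. Support for this choice is narrow and comes from budding yeast, so a doubly strong pair will serve as a reference.

Calculations. Triplicate inductions of about three days will cover no guide, each single guide and each pair. Rate equals (final repeats − initial repeats) / generations. Synergy equals the pair's rate divided by the sum of its solo rates, with values above one suggesting more than additivity.

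Decision. Absolute rate will determine the choice, because tiny denominators exaggerate synergy. Long reads will verify tandem structure before imaging.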